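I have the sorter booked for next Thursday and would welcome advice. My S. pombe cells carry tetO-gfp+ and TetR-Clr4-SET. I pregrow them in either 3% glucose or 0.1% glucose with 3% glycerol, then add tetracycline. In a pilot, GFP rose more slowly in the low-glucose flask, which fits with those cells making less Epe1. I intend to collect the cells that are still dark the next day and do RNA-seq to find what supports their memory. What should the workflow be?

Put a cytometry run without tetracycline ahead of that booking. Glucose limitation tends to loosen silencing of this reporter while the initiator is still bound, which deleting epe1 does not. It also slows division, so your pilot could reflect a poorer start followed by slower dilution. Support for this is limited and the mechanism is unknown, so your own baseline must decide. I suggest the following logical, though untested, sequence.

First, draw the off gate at the 99th percentile of a GFP-negative strain and keep it fixed. Examine the entire profile from each medium beside silenced wild-type and unsilenced controls.

Second, if the profiles coincide, release the cells and compute retention as the off fraction at the end over the off fraction at the start. Plot it against both time and doublings, where doublings = log2(final cell number / initial cell number), allowing for dilutions.

Third, if the low-glucose profile is brighter, cancel the late sort. Your finding is impaired initial silencing, and inheritance remains an open question. Normalizing cannot equalize the chromatin that the cultures began with, and it gets noisy when off cells are scarce. Late dark cells would not be a defined memory population.

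Fourth, if there is a clearly separate dark population, consider sorting before tetracycline instead. Assess H3K9 methylation by ChIP, split the cells into drug and no-drug cultures, and restrict your claims to that subset.

Fifth, ask about Epe1 with ade6+ placed just beyond the mating-type boundary, scored by colony color and RT-qPCR. Six hours in your low-glucose medium should roughly halve wild-type expression while barely changing git3Δ. This reports spreading, which does not prove inheritance.

Last, confirm the pathway there. The epe1Δ git3Δ double should look like epe1Δ, and cgs1Δ should raise Epe1 and curb spreading in git3Δ. Blot for Epe1, since RNA-seq would miss a change in translation.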